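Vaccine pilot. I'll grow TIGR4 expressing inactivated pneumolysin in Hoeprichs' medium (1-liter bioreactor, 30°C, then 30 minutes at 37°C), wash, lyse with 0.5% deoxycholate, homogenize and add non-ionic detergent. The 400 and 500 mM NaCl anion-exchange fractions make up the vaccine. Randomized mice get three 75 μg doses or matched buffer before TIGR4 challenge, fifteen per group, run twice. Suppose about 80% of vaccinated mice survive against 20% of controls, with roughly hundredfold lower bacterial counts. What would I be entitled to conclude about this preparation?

The obvious reading is that the preparation protects mice against TIGR4. Pooled survival would be about 24 of 30 against 6 of 30, far beyond plausible chance, and the lower bacterial counts support better control of the infection.

That reading could be undone if the groups differed in something besides the vaccine, such as detergent or salt that stimulated innate defences. For this to explain the result, the carryover would have to be confined to vaccinated mice and potent enough to cut bacterial counts a hundredfold. Chromatography removes much of the detergent, the controls receive matched buffer, and traces of these substances are not plausible causes of such strong protection. Randomization and the repeat run also make an unlucky allocation unlikely. Any immune stimulation by bacterial components in the fractions is part of the preparation's own activity.

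Provided both runs point the same way, the obvious reading holds. Three 75 μg doses of these fractions protect mice against this homologous TIGR4 challenge, reducing mortality by about 75% and bacterial burden roughly a hundredfold.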